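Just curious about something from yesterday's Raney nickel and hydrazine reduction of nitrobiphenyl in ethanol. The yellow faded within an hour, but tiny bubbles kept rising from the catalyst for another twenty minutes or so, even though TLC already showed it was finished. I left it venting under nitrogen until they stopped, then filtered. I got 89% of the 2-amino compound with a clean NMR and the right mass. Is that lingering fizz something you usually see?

Yes, that's normal. Raney nickel decomposes hydrazine to nitrogen, hydrogen and some ammonia whether or not any nitro compound remains, so the excess keeps fizzing after the reduction finishes. Twenty minutes is unremarkable, and the time varies with the excess, the temperature and the catalyst's activity.

Letting it vent until quiet was the right move, since it leaves less hydrazine in your filtrate. With 89%, a clean NMR and the right mass, I'd run it the same way next time.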